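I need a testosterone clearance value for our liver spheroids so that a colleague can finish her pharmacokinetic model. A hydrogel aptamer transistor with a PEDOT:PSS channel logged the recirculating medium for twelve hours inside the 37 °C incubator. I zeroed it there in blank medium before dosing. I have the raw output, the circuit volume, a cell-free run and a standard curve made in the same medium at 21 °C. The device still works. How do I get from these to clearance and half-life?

Your standard curve was made sixteen degrees below your recording. Testosterone is uncharged, so the sensor sees it through the change in aptamer shape on binding, and temperature sets the shape from which the aptamer starts. A strand that contracts and lowers the output at 21 °C may bind without moving, or extend and raise the output, at 37 °C. Zeroing in the incubator removed only the offset. The cool curve could therefore distort the decay or yield negative concentrations, and a flat trace could pass for no metabolism.

Recalibrate before fitting any kinetics.

1. Return the same device to blank medium at 37 °C and wait for a steady output. Add ascending testosterone standards, allowing about 15 minutes each, in triplicate and alongside a nonbinding-strand control.
2. Repeat at 21, 25, 30 and 35 °C to see whether the response vanishes near your working point. Reversal is documented only for a little cortisol work in saline, so your sequence needs its own test.
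3. Fit the signed change to S = Smax·c/(K + c), where c is concentration, Smax the plateau and K the apparent dissociation constant. Confirm the direction by nonfaradaic impedance, in which rising gel capacitance should accompany falling output.
4. If the 37 °C response is reproducible, convert both runs with c = K·S/(Smax − S), using only that fit. Exclude points near saturation.
5. Plot ln c against time over the straight portion, and take the negative slope as the rate constant. Subtract the cell-free constant to obtain k. Clearance is k times the circuit volume, and the corresponding half-life is 0.693/k, provided the decay is much slower than the sensor's response.

If the sensor is silent at 37 °C, this recording cannot give a clearance, even though the aptamer may bind. Screen other aptamers across temperatures and repeat the incubation with one that responds there.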